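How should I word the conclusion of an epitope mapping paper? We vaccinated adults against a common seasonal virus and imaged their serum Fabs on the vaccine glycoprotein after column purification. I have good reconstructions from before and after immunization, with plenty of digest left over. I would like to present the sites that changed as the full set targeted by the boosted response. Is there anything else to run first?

Yes, put the leftover digest on glycoproteins from strains your participants probably caught earlier in life. So far you have mapped stable binding to the vaccine strain, which is enough only if you restrict your claim to that.

A memory B cell uses many receptors at once, so even a poor match can restimulate it. Your assay demands that a lone Fab stay attached for many minutes. At a dissociation rate of 0.01 per second, virtually none lasts half an hour without rebinding, however long you incubated. The same Fab may be stable on the strain that first elicited it.

Choose older strains by participant age. Give every combination of strain and time point its own tube, and match the delays before staining. Judge each post-immunization map against the pre-immunization map on that strain, then merge the gains across strains.

Nobody knows how common these omissions are, and direct support is scant. Test any added site by competition using both serum samples, and describe sites you never see as undetected.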